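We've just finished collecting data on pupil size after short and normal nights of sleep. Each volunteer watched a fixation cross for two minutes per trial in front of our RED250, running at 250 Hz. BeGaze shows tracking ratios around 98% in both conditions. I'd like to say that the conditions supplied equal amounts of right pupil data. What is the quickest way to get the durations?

Count them from the raw export, because equal ratios can hide unequal losses. SMI's figure leaves blink time unpenalized, and its detector apparently lets a blink last indefinitely. A sleepy volunteer's right pupil could vanish for over forty seconds in a trial scoring 98%.

Before interpolating, tally right-eye samples having a positive diameter and no blink label. Seconds equal that tally divided by 250, and coverage equals seconds divided by 120. Find each trial's longest blink, provisionally rejecting trials where it exceeds five seconds. Then compare seconds, coverage and exclusions between conditions.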